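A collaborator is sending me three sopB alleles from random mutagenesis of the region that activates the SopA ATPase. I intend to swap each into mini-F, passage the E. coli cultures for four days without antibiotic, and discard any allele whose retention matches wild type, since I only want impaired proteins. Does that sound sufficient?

That would risk discarding the alleles you want. Poor SopA stimulators add little loss at the native locus, but increase it hundreds of times when sopAB is supplied separately at about tenfold normal levels. Alongside your swaps, put each operon under the lac promoter on a pSC101 vector, in a host lacking LacI. Measure loss of a mini-F retaining sopC without sopAB or functional ccdB, in minimal glycerol medium, against wild-type and partition-free controls. Use your swaps to describe natural stability, and keep every allele that raises loss in the two-plasmid test.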